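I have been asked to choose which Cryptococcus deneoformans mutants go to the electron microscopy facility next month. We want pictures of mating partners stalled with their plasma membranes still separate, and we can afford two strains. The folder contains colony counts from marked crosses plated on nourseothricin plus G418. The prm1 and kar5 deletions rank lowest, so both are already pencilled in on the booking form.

I need cells that cannot fuse, but this ranking reflects fusion multiplied by subsequent growth. Nuclei often merge early in this species. Although it can form dikaryons, losing KAR5 from just one parent can cut colonies three- to fourfold while cells fuse normally.

Before booking, I will label one parent fluorescently and score about 100 conjugating pairs per cross at 24 hours for signal in both cells. I will divide each mutant's fraction by the wild type's and send only strains that score low. I expect kar5 to come off the form.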